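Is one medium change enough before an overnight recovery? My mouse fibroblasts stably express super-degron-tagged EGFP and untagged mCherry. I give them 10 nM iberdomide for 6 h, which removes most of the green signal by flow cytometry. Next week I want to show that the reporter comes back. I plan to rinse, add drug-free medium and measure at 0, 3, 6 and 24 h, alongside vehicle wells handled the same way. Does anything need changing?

Best answer: Go ahead as planned. Washout becomes unreliable in these cells after about 100 nM to 1 μM iberdomide, when the signal rises at 3 h and falls again by 6 h, even with a second wash. You are using 10 nM, a dose at which recovery holds, so an ordinary rinse and medium change will do. Expect roughly 70% of baseline at 3 h and a similar level the next day. If the signal levels off there, short of the vehicle wells, you can read that as normal recovery.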